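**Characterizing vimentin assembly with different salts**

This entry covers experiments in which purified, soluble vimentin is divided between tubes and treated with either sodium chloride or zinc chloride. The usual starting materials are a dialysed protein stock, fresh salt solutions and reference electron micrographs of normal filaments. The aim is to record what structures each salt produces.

1. Mix 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl₂ directly on a glass slide. Zinc can produce large bundles that negative staining misses even after fixation, probably through poor adsorption or washing losses.
2. Cover and leave for 15 minutes at room temperature, without drying, to allow assembly.
3. Image unwashed by differential interference contrast, starting with wide fields because bundles are long. Confirm their protein content using fluorescently labelled vimentin.
4. Keep electron microscopy for NaCl reactions, because single filaments are below optical resolution.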